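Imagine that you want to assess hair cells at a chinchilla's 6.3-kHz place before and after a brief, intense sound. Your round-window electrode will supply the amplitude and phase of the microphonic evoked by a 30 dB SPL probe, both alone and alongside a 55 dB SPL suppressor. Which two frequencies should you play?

The electrode adds hair-cell currents as vectors. In the difference R = CM(probe alone) − CM(with suppressor), taken at the probe frequency, only currents that the suppressor changed survive. Thus R reflects the suppressor's place, which fixes that tone at 6.3 kHz.

The spacing comes from observation. Adjacent tones leave a small R, possibly through local cancellation. A 2.1 ratio gives more signal for mid-frequency probes, about 10 dB more at 4 kHz.

Play a probe at 6.3/2.1 = 3 kHz, confirm that baseline R exceeds noise by more than 6 dB, and assign any drop to 6.3 kHz.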